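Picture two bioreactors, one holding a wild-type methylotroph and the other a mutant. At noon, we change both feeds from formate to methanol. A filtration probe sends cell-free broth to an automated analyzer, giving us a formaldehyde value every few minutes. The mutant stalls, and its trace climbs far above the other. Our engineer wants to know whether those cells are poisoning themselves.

However often that analyzer samples, it sees only what escaped. Stalled cells can release several times more formaldehyde while their internal level and survival stay normal. So start dense, near OD600 0.2, and collect pellets from both vessels every two to three hours. Drain them, bead-beat them, and assay the lysate with Purpald. Divide the amount recovered by total cell volume, and count colonies in parallel. Excess inside, together with dying cells, supports poisoning. If both match wild type, suspect lost carbon and check external formate. Neither pattern proves causation.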